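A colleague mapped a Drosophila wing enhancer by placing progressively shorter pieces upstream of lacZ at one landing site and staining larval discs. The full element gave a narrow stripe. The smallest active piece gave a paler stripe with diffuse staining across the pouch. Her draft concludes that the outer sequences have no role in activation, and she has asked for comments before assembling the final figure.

Most people would first stain more discs or trim a little further to firm up the boundary. Neither tests the draft's claim. Deleting the outer sequences shows what the core does against new neighbors at new spacing. Replacing those sequences at constant length could abolish staining altogether. The diffuse signal matters because it suggests that the core has broad activity that is controlled differently in the whole enhancer.

I recommend replacing each flank separately and both together within the full element, and comparing these with matching deletions at the same landing site. Stain them alongside the intact reporter, scoring the stripe and the remaining pouch separately. Test the core in reverse as well.

Should a replacement be blank, confirm it in independent, marker-positive lines, then try a different filler and native fragments of intermediate length. Silence from two nonoverlapping replacements would argue against an accidental repressor site. We cannot predict whether this enhancer will behave that way. For now, the draft should say only that the isolated core drives weaker, broader expression.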